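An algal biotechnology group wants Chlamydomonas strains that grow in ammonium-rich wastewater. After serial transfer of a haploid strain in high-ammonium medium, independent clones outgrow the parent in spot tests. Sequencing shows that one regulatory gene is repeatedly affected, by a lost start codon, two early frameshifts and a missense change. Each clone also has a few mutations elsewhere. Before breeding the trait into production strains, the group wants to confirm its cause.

Every one of these mutations leaves most of the coding sequence in place, so none shows how a cell behaves without the gene.

**Question 1. Which strains should be built, and why is a deletion not enough?**

Rebuild several observed alleles, including the missense change and an apparent null such as the start loss. Make each exact nucleotide change at the native locus of the unevolved parent, preserving all other coding and regulatory sequence. If a marker is needed, give the wild-type control the same insertion.

These strains come first because an allele that looks destructive may keep residual or altered activity. A deletion often mimics such alleles, but it can be sensitive where they are resistant, which would discredit the correct gene. Evidence for such reversals is narrow, and their frequency is unknown, so equivalence has to be tested.

**Question 2. How should the strains be assayed and interpreted?**

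Spot tenfold dilutions of the parent, each reconstruction and its evolved clone side by side on the exact selecting medium and on ordinary medium. Include a deletion if one exists. Do not substitute another stress or a pathway reporter, because a deletion can agree with the alleles on both and still behave oppositely on high ammonium.

An allele is sufficient if its reconstruction matches the evolved clone. It is equivalent to a deletion only if those two also match under selection.

**Question 3. What provides an independent check?**

Backcross the evolved clone to an unevolved strain of opposite mating type. Two tolerant progeny per tetrad indicate one locus. Sequence separate pools of about twenty tolerant and twenty sensitive progeny. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked passengers stay near 50%. If a reconstruction falls short, use this cross to find other contributors. Also score a heterozygous vegetative diploid, remembering that recessiveness does not prove complete loss.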